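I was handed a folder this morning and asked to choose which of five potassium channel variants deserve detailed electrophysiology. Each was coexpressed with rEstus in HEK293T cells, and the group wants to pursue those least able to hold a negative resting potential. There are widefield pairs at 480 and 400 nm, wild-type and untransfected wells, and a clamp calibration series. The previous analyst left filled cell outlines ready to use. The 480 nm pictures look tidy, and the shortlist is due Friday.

I should rank the variants using plasma membrane pixels alone, which means redrawing those outlines. Tidy 480 nm pictures cannot tell me whether internal compartments are glowing at 400 nm. Any such sensor adds to the denominator without reporting surface voltage. A variant that merely increases that pool would look depolarized and land on my shortlist. An extra fifth in F400 could cost around 15 mV, easily enough to reorder candidates.

Could the untransfected wells rescue the old outlines? They cannot, since they only tell me about cells without sensor. One shared calibration cannot undo contamination that differs among variants either.

So I will follow each 480 nm perimeter with a slim band, trim wherever it meets an internal 400 nm spot, and take background-corrected F480/F400 from exactly those pixels. The clamp series gets the same treatment before I convert and rank anything.

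The evidence behind this selection is only qualitative. I will test whether thickening my bands pulls the ratios down, and inspect the leading candidates at 400 nm before sending the shortlist.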